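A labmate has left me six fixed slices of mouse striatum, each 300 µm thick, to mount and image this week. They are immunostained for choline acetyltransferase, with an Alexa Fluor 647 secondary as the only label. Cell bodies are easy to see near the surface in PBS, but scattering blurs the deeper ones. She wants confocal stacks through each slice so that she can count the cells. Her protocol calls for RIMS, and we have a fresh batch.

Is there any reason to depart from her protocol? I would hesitate over RIMS if I had a weak signal from a xanthene dye, such as fluorescein, rhodamine or Alexa Fluor 488. Its high iohexol content dims those dyes, and in that case it pays to use less iohexol and make up the refractive index with other solutes.

Her only label is Alexa Fluor 647, which is a cyanine, so that concern does not carry over. The cells are also easy to see already. What limits these images is scattering, which is exactly what RIMS is meant to reduce.

I'll use the batch we have. I will wash the slices, rock them in RIMS away from light until they are evenly transparent, and give all six the same immersion time. Then I'll mount them in RIMS with spacers so that the coverslip doesn't squash them. On the first slice I'll set the exposure below saturation and confirm that the deepest cells are distinct, then collect the stacks for her counts.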